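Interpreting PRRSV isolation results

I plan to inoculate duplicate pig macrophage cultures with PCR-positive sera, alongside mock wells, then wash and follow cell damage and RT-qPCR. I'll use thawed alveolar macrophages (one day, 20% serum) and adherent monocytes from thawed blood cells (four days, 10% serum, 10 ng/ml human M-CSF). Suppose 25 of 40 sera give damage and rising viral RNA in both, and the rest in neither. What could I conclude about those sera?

A serum's result depends on both its virus and the cells' ability to support it, and mock wells control for spontaneous damage without demonstrating susceptibility. The first question is therefore whether thawing or differentiation with human M-CSF could leave cells short of entry receptors, particularly CD163.

Alveolar macrophages generally retain susceptibility after freezing and a day in culture. Human M-CSF acts on pig monocytes, and several days of differentiation increases their permissiveness. More decisively, both preparations here support replication from 25 sera, which excludes a general receptor failure. Since the cells differ in origin, culture time and serum concentration, a substantial defect in either should produce sera positive in only the other. None appears. A shared restriction against particular strains remains possible, but is an unlikely explanation for most of the 15 failures.

Toxic serum could damage cells, and residual inoculum could supply RNA, neither of which would be cancelled by mock wells. However, leftover RNA should stay level or decline after washing. A clear rise over the post-wash baseline, together with damage in both cultures, indicates replication.

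The limitation that does not cancel between the two systems is the inoculum itself. PCR detects genomes whether or not they are infectious, and low titre, neutralising antibody or loss of infectivity during storage would affect both cultures alike. Agreement therefore cannot establish that a negative serum never contained viable virus.

The supported conclusion is that 25 of the 40 sera, or 62.5%, contained infectious PRRSV capable of replicating in both macrophage preparations. The other 15 contained viral RNA but no infectious virus detectable under these conditions, most likely because it was scarce, inactivated or neutralised, with cell preparation an unlikely cause. They should be reported as PCR-positive and isolation-negative, without implying that the source pigs were non-infectious.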